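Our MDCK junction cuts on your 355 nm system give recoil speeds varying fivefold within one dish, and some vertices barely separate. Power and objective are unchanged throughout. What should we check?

My best bet is incomplete cutting from focus differences, since MDCK junction height varies across a dish. Check these in order:

1. Confirm that you are severing the junction. Focus on the apical belt for every shot and check UV alignment in x, y and z on a fluorescent test slide. A dark gap that refills within a minute or so without separation suggests bleaching. Cut ends should retract.
2. Compare similar cells. Density, island edges and nearby divisions can change tension severalfold. Use evenly confluent regions and similar junction lengths, avoiding domes.
3. Check position in the field. UV delivery can weaken towards the edges, so move each target to the centre. Also check for immersion bubbles.
4. Sample quickly enough. Aim for five or more frames per second, and fit the same initial interval each time.
5. Exclude drift and earlier wounds. Keep cells at 37°C with stable pH, space cuts at least ten cells apart and plot speed against time.

The quickest test is about ten centred, carefully focused cuts in one uniform patch. If the spread shrinks, the problem was targeting or sampling. If failures persist, raise power in small steps on a spare dish, staying below bubble formation, and ask us to check alignment. If verified cuts still vary, keep the slow ones as real data and collect 20 to 30 per condition across at least three dishes.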